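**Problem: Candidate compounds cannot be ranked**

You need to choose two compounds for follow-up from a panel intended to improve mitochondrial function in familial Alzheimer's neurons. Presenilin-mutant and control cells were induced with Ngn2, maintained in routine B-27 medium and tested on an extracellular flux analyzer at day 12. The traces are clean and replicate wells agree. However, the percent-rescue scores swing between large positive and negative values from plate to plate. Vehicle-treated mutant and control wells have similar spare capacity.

Most people first add replicates or raise the compound doses. Neither supplies what the score lacks, which is a gap between untreated genotypes. Percent rescue divides by that gap, so it becomes unstable near zero.

**Likely cause:** Antioxidants in routine B-27 may already be protecting the mutant neurons. The cultures may also be too young.

**Remedy:** Establish the deficit before ranking anything.

1. Start fresh cultures with five days of doxycycline, avoiding vectors that express Bcl-xL.

2. From day 5, omit doxycycline and use 2% B-27 minus antioxidants in Neurobasal Plus as the main screening medium for both genotypes. Supplement it with CultureOne and GlutaMAX (1% each), BDNF and GDNF (20 ng/mL each), ascorbic acid (200 µM), dibutyryl-cAMP (300 µM) and laminin-511 E8 (0.5 µg/mL). Renew it every third day.

3. Run a vehicle-only pilot that includes matched complete-B-27 wells. Support for this remedy is thin and varies between laboratories, so confirm it before spending compounds.

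4. Test at days 12 and 20. Expect to wait for the later date unless you co-induce miR-9/9* and miR-124.

5. In assay medium containing 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, deliver oligomycin (1 µM), FCCP (titrated near 0.5 µM), then rotenone and antimycin A (0.5 µM). Compute spare capacity as S = (FCCP rate − residual rate)/(last baseline rate − residual rate).

6. Exclude selective death and delayed maturation with nuclear counts and markers, and compare CellROX-positive fractions. Should controls decline, reduce the withdrawal period equally across lines.

7. Once the gap is reproducible, retest the panel. Percent rescue is 100 × (S of treated mutant − S of vehicle mutant)/(S of vehicle control − S of vehicle mutant). Check that hits have not simply lowered basal respiration.

Describe the winners as relieving vulnerability under reduced antioxidant support. If no gap develops, rank on another validated endpoint.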